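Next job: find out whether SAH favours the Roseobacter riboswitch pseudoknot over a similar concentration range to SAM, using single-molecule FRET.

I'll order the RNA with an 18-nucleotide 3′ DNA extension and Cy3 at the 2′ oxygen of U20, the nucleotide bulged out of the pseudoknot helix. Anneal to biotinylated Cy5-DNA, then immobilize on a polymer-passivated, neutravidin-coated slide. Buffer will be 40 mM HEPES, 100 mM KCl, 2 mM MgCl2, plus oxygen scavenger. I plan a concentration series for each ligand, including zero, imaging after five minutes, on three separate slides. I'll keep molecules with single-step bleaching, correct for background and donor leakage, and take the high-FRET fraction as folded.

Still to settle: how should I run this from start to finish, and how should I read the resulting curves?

Let's start with the dye, since we need it to report folding without preventing it. U20 is bulged out, so Cy3 there should point away from the helix and binding site. It might shift stability modestly, but it would have to affect the two ligand complexes differently to spoil our comparison, which is unlikely.

Next, could SAM decay make the ligands look alike? Its breakdown near neutral pH takes hours or longer, so five minutes costs us little. A few percent of contaminating SAH could explain the SAM curve only if SAH bound far more tightly, which our SAH series would reveal. Fresh dilutions from frozen, mildly acidic SAM stocks are sufficient.

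So we can go ahead. We anneal by heating and slow cooling, immobilize at roughly 50–100 pM, and wash away unbound material. We hold the buffer near pH 7.0–7.5, with fresh scavenger and Trolox, and check both fully dissolved ligand stocks by absorbance. On each slide we record zero ligand, then roughly threefold steps from 0.1 to 300 µM, extending if there is no plateau and matching any solvent throughout. After each five-minute wait, we image fresh fields at around 100 ms per frame, finishing with a washout to check reversibility. We confirm active Cy5 by direct excitation, apply the planned selection and corrections, and build histograms from equal numbers of pre-bleach frames per molecule.

We then fit the high-FRET fraction to f = f0 + (fmax − f0)[L]/(K + [L]). Both endpoints should float, because free RNA can fold and saturated RNA need not all appear folded. K is an apparent midpoint for coupled binding and folding. We expect both ligands to populate the same high-FRET state over similar, probably micromolar, ranges. Midpoints within roughly two- to threefold support that conclusion, while the plateaus separately tell us how fully each ligand favours the pseudoknot.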